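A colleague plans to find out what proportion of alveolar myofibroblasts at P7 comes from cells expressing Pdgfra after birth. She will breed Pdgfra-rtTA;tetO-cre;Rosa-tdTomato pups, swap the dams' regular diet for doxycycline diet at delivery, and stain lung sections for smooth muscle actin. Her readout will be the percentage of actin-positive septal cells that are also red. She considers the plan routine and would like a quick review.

The staining can stay, but the dosing should change. Feeding the dam alone leaves far more of this mesenchyme unlabeled than feeding her and injecting her litter. Myofibroblasts missed by induction would be scored as outside the lineage, pulling the percentage down. She should give each newborn 100 mg/kg doxycycline intraperitoneally, once, at P0. A 1.6 g pup needs 16 µL of a 10 mg/mL sterile saline solution. The diet, at 625 mg per kg of food, should run from P0 through P7. With that addition, she should go ahead.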